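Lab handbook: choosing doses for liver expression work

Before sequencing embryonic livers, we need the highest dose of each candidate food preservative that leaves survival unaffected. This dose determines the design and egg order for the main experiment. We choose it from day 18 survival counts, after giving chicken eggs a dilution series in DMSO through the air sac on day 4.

Injecting a whole tray before sealing leaves eggs upright for unequal periods. Even minutes reportedly increase deaths, which could distort the chosen dose.

1. Prepare wax and a horizontal rack first, so nothing delays you.
2. Inject, seal and lay down each egg before touching another. This probably moves the floating embryo away from concentrated DMSO.
3. Interleave doses, so handling cannot mimic toxicity.
4. Continue incubation horizontally, to avoid renewed exposure.
5. Compare vehicle with uninjected eggs before selecting a dose, because this precaution rests on experience alone.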